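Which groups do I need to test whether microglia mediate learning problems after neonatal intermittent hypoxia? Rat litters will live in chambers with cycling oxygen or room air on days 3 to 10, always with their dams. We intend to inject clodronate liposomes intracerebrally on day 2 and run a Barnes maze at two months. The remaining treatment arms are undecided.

**Best answer:** The familiar objection to chamber work is maternal separation, but your dams stay with their pups.

Less obvious is that you must disturb the suspected cells just to deliver their treatment. A preliminary disturbance can change how tissue tolerates whatever follows. A mild exposure may then look damaging, and taking the cells away looks like an explanation of that damage.

Day 2 rat microglia engulf liposomes and can change shape even when there's no drug inside. Whether that worsens hypoxia the next day is unknown. If it does, a simple clodronate versus vehicle design would inflate both the hypoxic deficit and the microglial contribution.

To find out, put four treatments in each atmosphere: uninjected, saline, empty liposomes and clodronate liposomes. Give the saline pups identical anesthesia and surgery. Collect a few brains about 24 hours after saline or empty liposomes, and check whether the share of unbranched microglia moves up or down.

Then calculate hypoxia minus room air for each treatment and sex, and test the differences between those effects. Learning problems missing from uninjected rats would suggest that the carrier or surgery helped cause them. Matching deficits across the three controls, reduced by clodronate, would support your hypothesis.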